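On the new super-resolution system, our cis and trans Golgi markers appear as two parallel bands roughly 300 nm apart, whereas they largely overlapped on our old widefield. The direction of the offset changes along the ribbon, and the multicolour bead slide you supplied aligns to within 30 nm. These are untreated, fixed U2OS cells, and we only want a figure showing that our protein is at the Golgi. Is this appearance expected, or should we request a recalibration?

Yes, this is expected, and you do not need a recalibration. The cis and trans faces of a Golgi stack lie a few hundred nanometres apart, which your widefield blurred together and the new system resolves. Your beads align ten times more closely than the separation you see. The changing direction is also what real stacks produce as the ribbon twists, whereas a registration error would give a uniform shift or one that varies smoothly across the field.

For the figure, show your protein with one or both markers, with individual channels, a merge and a scale bar. Include a whole-cell view and an enlarged inset where the bands are clearly separated. A line profile across the stack, averaged over a width of several pixels, shows its position nicely. Use a single optical section for this, since projections can superimpose the bands.

Your protein may run alongside a marker without overlapping it, and that is still consistent with Golgi localization. For the same reason, a Pearson coefficient could be misleadingly low. The legend can simply state that the cis and trans compartments are resolved.

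If you would prefer the familiar overlapping appearance, a conventional confocal or widefield image is perfectly adequate for showing that the protein is at the Golgi.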